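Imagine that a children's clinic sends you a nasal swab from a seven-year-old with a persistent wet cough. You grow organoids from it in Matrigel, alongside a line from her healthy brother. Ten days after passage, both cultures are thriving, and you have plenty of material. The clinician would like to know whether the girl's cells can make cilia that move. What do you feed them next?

Start with four days of Advanced DMEM/F-12, adding only HEPES, GlutaMAX and penicillin/streptomycin at 1% each, and refresh it midway. This opens lumens. Unlike lung organoids, nasal ones usually grow solid, probably leaving no room inside for cilia. Differentiate immediately, and even her brother's culture might look motionless. After confirming bigger cavities, give complete PneumaCult-ALI plus 10 µM DAPT every other day. Healthy cultures should beat within 6–10 days of that change. The evidence is only observational, and other labs' experience varies, so test it yourselves against wells switched immediately.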